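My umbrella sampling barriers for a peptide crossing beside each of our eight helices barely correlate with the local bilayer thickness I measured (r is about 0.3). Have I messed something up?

Probably not. Thickness is only one contributor to a crossing barrier, and with eight helices, an r of 0.3 has a 95% interval of roughly -0.5 to 0.8, so you cannot yet distinguish a strong relationship from none.

I would check three things, likeliest first.

1. Thickness may miss the mechanism. Helices can help through direct polar contacts or a water defect that opens only with the cargo present. Plot the barriers against contacts and core water in the barrier windows, treating any trend as a lead. If your helices differ in polar residue depth, also count lipid tail beads around each helix alone, within 2.0 nm laterally and 0.5 nm of the midplane. Central polar residues can ease crossing by depleting tails there, which thickness and water both miss. Evidence for this is mixed, so check whether fewer beads go with lower barriers in your set.

2. The barriers may be too noisy to rank. Check histogram overlap and compare profiles from each half of the equilibrated data. If they differ by as much as the helices do, extend the barrier windows and seed some from the reverse direction. Use the same reference state throughout.

3. Your measurement may average away the thinning. Use phosphate positions within about 1 nm of the helix, recentered each frame, and inspect each leaflet separately. If all eight agree within error, thickness has nothing to predict with.

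Start with the split data comparison, since it takes minutes. If doubt remains, repeat the highest and lowest barriers from independent starting structures. If those hold, rank by the barriers and drop thickness as a screen. Two helices with similar thickness but very different barriers make the most informative pair to inspect.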